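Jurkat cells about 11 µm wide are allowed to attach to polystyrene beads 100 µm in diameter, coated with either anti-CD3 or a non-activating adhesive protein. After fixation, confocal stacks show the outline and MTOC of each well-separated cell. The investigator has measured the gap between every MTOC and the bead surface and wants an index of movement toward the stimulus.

A measured gap depends on two positions, that of the MTOC and that of the bead. It reports polarization provided the bead stays at the cell's exterior. That condition can fail with beads a few micrometers wide, which Jurkat cells can engulf and hold near the MTOC without a surface synapse.

Here the bead-to-cell volume ratio is (100/11)³, or about 750. No cell can enclose such an object, so each meets a nearly flat wall, and ordinary distance scoring applies.

Let r be the distance from the bead's center to the MTOC. The gap is h = r − 50 µm. Spreading reduces h by flattening the whole cell, so divide by the cell's height H along the same radial line:

q = h/H.

This index approaches zero at the contact and one at the far side. Set a cutoff from the distribution of q on the non-activating beads. Count a cell as polarized when it falls below that cutoff with its MTOC centered over the contact, and compare the two coatings directly.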